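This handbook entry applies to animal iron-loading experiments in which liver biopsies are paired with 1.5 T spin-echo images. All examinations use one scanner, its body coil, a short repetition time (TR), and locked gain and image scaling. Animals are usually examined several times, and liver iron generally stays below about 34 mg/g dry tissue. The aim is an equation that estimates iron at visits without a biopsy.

1. Make mean liver signal, undivided, your default predictor. This is the choice that matters most. Dividing by muscle is meant to cancel scanner scaling, but a locked setup leaves little to cancel, and the quotient inherits the muscle's variability. At short TR, precision can suffer.

2. Confirm the settings in the scan records. Intensity has arbitrary units, so a different gain, coil, scaling or scanner invalidates the curve. Such data need a reference or relaxometry, and even ratios may differ between scanners.

3. Draw a region of about 10 × 10 mm in uniform liver on a central slice. Avoid vessels and artifacts, which distort its mean, S. Record a matching paraspinal muscle region on that slice so that you can test the ratio.

4. Fit ln(iron) = a + b × S, for instance by Passing–Bablok regression, without transforming S. Expect a negative slope, because iron darkens liver. Estimate iron as exp(a + b × S).

5. Repeat the fit with liver/muscle, and adopt it only if residual scatter falls within your working range. Rank correlations cannot settle this, since they can match when precision differs. Support for our default is limited to minipigs on one scanner, so make the comparison yourself.

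6. For repeat visits, use a mixed model with a random animal effect and signal-dependent residual variance, because one animal's results are related and scatter varies along the curve.

7. Leave out each animal in turn, predict its iron, and plot percentage differences from biopsy. In-sample fits flatter accuracy.

8. Scan a phantom regularly, because drift would look like changing iron.

9. Reconsider the protocol for heavier loading. TE 12 ms, TR 1200 ms and the ratio can reach roughly 115 mg/g, whereas at TE 25 ms liver fades into background near 35 mg/g. Validate surface coils, fibrotic livers and patients separately.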